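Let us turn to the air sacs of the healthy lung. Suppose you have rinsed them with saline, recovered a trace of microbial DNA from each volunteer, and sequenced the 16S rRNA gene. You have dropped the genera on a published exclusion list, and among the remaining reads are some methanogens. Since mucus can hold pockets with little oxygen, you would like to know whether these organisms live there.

Extractions containing no sample at all can yield archaeal DNA, including that of methanogens. Published contaminant lists miss this because they came mainly from bacterial surveys. With so little biomass, neither surviving your filter nor having a plausible niche establishes residence. So sequence your saline, instrument rinses and extraction blanks with the same archaea-detecting primers as your samples, even if you see no PCR band. Compare exact variants before filtering. Those recurring in samples and absent from controls are probable residents. Those comparably represented in controls are possible contaminants. Without controls, their origin remains unresolved.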